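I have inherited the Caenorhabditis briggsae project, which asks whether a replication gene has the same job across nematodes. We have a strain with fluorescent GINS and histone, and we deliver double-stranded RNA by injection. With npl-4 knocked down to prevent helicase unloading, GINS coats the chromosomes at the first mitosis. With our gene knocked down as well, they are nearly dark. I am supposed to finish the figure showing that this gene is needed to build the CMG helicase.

A helicase that was built but never switched on can also be missing by mitosis. That happens in C. elegans without the activator SLD-2, so these dark chromosomes leave me with two explanations.

I need to look earlier. In C. elegans, unwinding opens up the chromosomes just after meiosis II, and either defect keeps them compact enough to show what is bound. I cannot assume this for C. briggsae, so I will first check that cdc-45 knockdown delays decondensation.

Then I will drop the npl-4 RNA and film the female pronucleus from the end of meiosis II, timing decondensation and measuring chromosomal GINS against the nucleoplasm. My thresholds will come from untreated embryos, cdc-45 knockdown for failed assembly, and an mcm-10 deletion, which I must make and validate, for slow activation.

If the chromosomes stay compact and lack GINS, I can claim an assembly role, provided licensing and nuclear GINS are normal. If they stay compact and hold GINS, I will suspect activation and check that CDC-45 is there too.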